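In C. elegans neurites, TDP-43::Cry2olig inclusions induced by 72 hours of blue light look permanent but are temporary. They persist through six hours of darkness with no fluorescence recovery after photobleaching (FRAP), yet fade gradually, disappearing after roughly twelve hours of darkness. If you assume they are permanent and test animals the next morning, you may be testing neurons that have already lost them. Results differ between labs, so check your own strain as described below.

One minute of FRAP cannot detect loss over hours. Why the inclusions disappear is not established. They may disassemble, or neurons may degrade or expel them, so disappearance does not show that the protein has become soluble again.

Either way, schedule assays that need inclusions to start at lights-off and finish within six hours. For a morning assay, shift illumination so that it ends that morning. Starting immediately is workable and avoids the long dark interval, although it is not established that it gives better results than a delayed start. For behavioral assays, include the same strain kept dark and illuminated Cry2olig-only animals, because the fusion impairs movement without light and Cry2olig alone mildly impairs crawling.

To check your strain, count inclusions along a fixed length of intact neurite at lights-off, at 6, 12 and 24 hours, and when your planned assay would end. Use fixed imaging settings, age-matched unilluminated siblings and separate cohorts, since blue imaging light can reactivate Cry2olig. If counts hold well above unilluminated levels, keep your schedule within the period measured. If they fall toward those levels, finish before the decline and treat later assays as recovery experiments. This shows when inclusions disappear, but not why.

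These timings apply to worms expressing low levels of the wild-type human TDP-43 fusion. The immobility applies to neurite inclusions, as protein remaining in the cell body shows only slightly reduced FRAP after illumination. Lifetimes are not established for other illumination periods, older animals, higher expression, disease mutations or other organisms. Nor is it established that function recovers once inclusions are gone.

Brief FRAP is sufficient if you only need to know whether protein exchanges within a minute, and animals fixed or imaged at lights-off need no time course. For other experiments that need inclusions, start at lights-off, check their lifetime in your strain, and allow a delay only when your counts show that they last through the assay.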